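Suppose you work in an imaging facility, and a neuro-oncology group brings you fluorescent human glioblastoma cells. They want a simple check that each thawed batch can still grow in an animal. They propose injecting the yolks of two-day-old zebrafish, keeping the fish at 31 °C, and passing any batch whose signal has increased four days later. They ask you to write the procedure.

You could end up discarding perfectly good cells. Glioblastoma can sit unchanged in yolk and still grow in the brain. In yolk, a graft may go up, go down, or go nowhere, and different labs see different things, so you have to try it yourself.

Take a trusted batch and inject yolk in some fish and brain in others, at the same temperature. Photograph them every day. Multiply tumor area by mean brightness, add up all deposits, and make sure that number is proportional to the cells injected.

Why every day? Think of mouse B16 melanoma. At this temperature, its yolk burden can swell by around 70% in three days and then plunge as the fish go from five to six days old. Your clients would arrive just after the plunge. Dexamethasone prevents it, so we suspect host immunity, though the mechanism is unsettled.

Your cells may have no peak, in which case you divide final burden by initial. If they have one, fix that day and report peak over initial and final over peak. Then write your acceptance rule around the site and day where good cells grow.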